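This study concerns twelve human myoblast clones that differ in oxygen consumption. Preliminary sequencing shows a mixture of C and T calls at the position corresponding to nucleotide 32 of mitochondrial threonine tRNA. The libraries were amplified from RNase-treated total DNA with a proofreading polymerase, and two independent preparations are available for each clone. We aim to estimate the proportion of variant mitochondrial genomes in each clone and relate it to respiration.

The standard analysis trusts a faithful enzyme and reads mismatches as sequence variants, which can fail when the template is modified RNA. General fidelity does not predict behavior at m³C. ProtoScript II readily crosses that base while misincorporating, so cDNA from this tRNA can show abundant C-to-T changes without any genetic variant.

Our templates are DNA, and no reverse transcription took place. Methylation of the tRNA cannot contribute to these calls, so we will use the standard analysis.

1. We will align reads to the whole human genome and discard ambiguous alignments, limiting interference from nuclear copies of mitochondrial sequence.
2. We will remove low-quality calls and require support on both strands.
3. We will estimate heteroplasmy as T calls divided by coverage, setting the detection limit from background at nearby invariant cytosines.
4. We will average the two preparations when they agree and repeat them otherwise.
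5. We will regress oxygen consumption on heteroplasmy, treating each clone as one observation, and report the slope with its confidence interval.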